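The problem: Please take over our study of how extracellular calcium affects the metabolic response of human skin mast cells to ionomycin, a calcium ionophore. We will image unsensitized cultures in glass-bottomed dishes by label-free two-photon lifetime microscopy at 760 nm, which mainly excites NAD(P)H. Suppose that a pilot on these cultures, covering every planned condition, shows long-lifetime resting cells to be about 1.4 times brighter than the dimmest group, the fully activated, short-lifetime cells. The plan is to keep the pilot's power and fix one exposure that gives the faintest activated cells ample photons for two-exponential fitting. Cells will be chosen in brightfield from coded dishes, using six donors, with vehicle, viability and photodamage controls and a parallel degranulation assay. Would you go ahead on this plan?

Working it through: An exposure chosen for the dimmest cells makes me wonder what happens to the brightest. Photon counting loses late arrivals when the rate is too high, which shortens apparent lifetimes. That would affect the resting cells most and shrink the contrast with activated ones. But pile-up depends on photons per laser pulse, and collecting for longer at the pilot's power leaves that unchanged. NAD(P)H is also faint. Assuming a typical 80 MHz laser and a few hundred thousand counts per second, I get well under one detected photon per hundred pulses, and multiplying by 1.4 leaves the distortion negligible.

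Could unequal photon totals create a difference through the fitting? If the faintest cells yield 10,000 photons per fitted decay, the resting ones yield 14,000, and their relative shot noise is only about 15% lower. Two-exponential fits become biased when starved of photons, but the exposure is set precisely so that the worst case has plenty. Since the pilot covered every condition, I have no reason to expect a much dimmer or brighter group at some calcium concentration.

A longer exposure does add light dose, and bleaching or injury could imitate a metabolic change. The dose will be equal across groups, though, and the photodamage, vehicle and viability controls already address it. I might also worry about overlooking dim responders, except that cells are chosen in brightfield from coded dishes, so their fluorescence cannot guide the choice.

That leaves the biology. Unsensitized cells would be a problem for antigen stimulation, but ionomycin moves calcium without needing IgE. It can also release internal stores, so some response in low external calcium would be an informative result. The parallel degranulation assay will show how lifetime changes relate to secretion, and six donors allow the conditions to be compared within each donor.

None of these concerns holds up against a brightness range this narrow and the controls already included. I am fairly confident the design is sound, and I would go ahead as planned, with the pilot's power and one fixed exposure.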